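A brain imager who finds less synaptic protein in spinal fluid alongside freer water diffusion in white matter would naturally assume that synapse loss and tissue damage are linked. Yet enlarged ventricles, the brain's fluid spaces, may both dilute the protein and contaminate the scan. Adjusting for their volume tests this, though it can remove real degeneration too.

What I take from this reading is that two unrelated assays can move together because both respond to one neglected trait.

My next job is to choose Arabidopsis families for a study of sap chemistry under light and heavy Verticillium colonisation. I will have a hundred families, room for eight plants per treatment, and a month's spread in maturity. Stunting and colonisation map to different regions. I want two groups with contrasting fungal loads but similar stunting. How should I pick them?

I am tempted to treat two scores as independent across material that varies in a third way. But if that third trait influences both, sorting on one score also sorts on the other.

Development time is my ventricle size. Slow families can be both less colonised and more stunted, so my lightly colonised group would tend to be late and stunted. I could mistake the chemistry of slow growth for defence.

Separate loci won't protect me. Relative height and colonisation can correlate at about +0.3, probably through timing. I will record days to maturity in mock plants and multiply its correlations with the two traits to estimate that path in my cross. Then I will plate shoot tips at first fruit maturity and pair high and low families with similar maturity and relative height. Since timing may contribute to real resistance, my conclusions will cover only differences at matched maturity.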